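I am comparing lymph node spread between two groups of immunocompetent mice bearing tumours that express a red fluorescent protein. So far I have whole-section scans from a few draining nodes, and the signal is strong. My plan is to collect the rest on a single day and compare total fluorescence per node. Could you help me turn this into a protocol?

A quick fluorescence total could label metastasis-free nodes positive and make different groups look alike. Follicular dendritic cells store reporter protein arriving from the tumour, independently of any spread. Filtering out CD45-positive cells leaves them in, because they are stromal.

Replace the single collection day with a target primary size, which separates spread from growth. Cryosection fixed nodes at a minimum of three separated depths. Add DAPI, outline the follicles with IgD, and reveal the networks with CD21/35. Mask out reporter that traces those networks. Use CD169 and LYVE-1 on adjacent sections to recognise macrophages and lymphatics, and disregard ingested puncta.

Have a blinded reader identify whole, nucleated, reporter-filled cells lacking these markers, using z-stacks near follicles. Classify mice against a preset threshold, and express burden as 100 × summed confirmed tumour area / summed node area.

The deposition is documented for tdTomato in just one mammary model, so measure the masked area too, to learn how much your reporter behaves this way.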